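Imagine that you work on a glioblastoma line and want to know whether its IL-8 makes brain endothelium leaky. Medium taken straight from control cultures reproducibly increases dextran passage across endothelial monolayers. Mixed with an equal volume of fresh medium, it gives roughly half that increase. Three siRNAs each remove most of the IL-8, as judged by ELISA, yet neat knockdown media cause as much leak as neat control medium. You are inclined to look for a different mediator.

Notice that halving the medium roughly halves its effect. That places you on the rising part of the dose-response curve, where losing an important ingredient should show.

Tumour medium can certainly conceal a successful knockdown. This happens when it is so strong that the remaining ligand, together with other factors, keeps the response on a plateau. You would then compare media at a submaximal dilution, perhaps near 1:20. But such a medium would barely lose activity on being halved. Yours loses it immediately, so the neat comparison is the right one, and a twenty-fold dilution would leave you almost nothing to measure.

Finish the experiment in the ordinary way. Begin by preparing independent batches with the same cell density, volume and conditioning time, and verify IL-8 depletion in each. Next, replace the starvation medium on confluent inserts completely with warmed, undiluted control or knockdown medium, keeping some inserts in unconditioned medium for the baseline. Add 40 kDa FITC-dextran at 1 mg/mL to the upper chamber and read its passage after about an hour of treatment. Avoid a long preincubation, because junctions can open within minutes and largely recover by half an hour.

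Then approach the question by two other routes. Treat control medium with an IL-8 neutralising antibody, and separately give the endothelium 200 nM SB225002 for 45 minutes beforehand to block CXCR2, with matching isotype and vehicle controls. If only the receptor inhibitor helps, consider another ligand of that receptor, such as Gro-α. Adding IL-8 back would tell you little, since there is no lost response to restore.

Finally, if the negative result holds, report that IL-8 makes no detectable contribution to the leak caused by this line's undiluted medium. That does not settle its role in a tumour, but you are justified in turning to your next candidate.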